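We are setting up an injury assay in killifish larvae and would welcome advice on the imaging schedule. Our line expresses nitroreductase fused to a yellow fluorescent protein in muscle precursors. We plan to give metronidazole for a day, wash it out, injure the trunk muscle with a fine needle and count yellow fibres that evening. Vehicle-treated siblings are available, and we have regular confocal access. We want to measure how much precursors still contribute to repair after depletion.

Counting fluorescent fibres and comparing them with vehicle assumes that fusion is the only way for label to enter a fibre. In larval zebrafish, wounding after nitroreductase-mCherry ablation can turn existing fibres red within hours, probably because they take up protein released by dying cells. An evening count could therefore score dead precursors as active ones. The size of the bias is not established, and it needs checking with your species and reporter.

1. Prepare treated and vehicle larvae, each with wounded and unwounded myotomes. The artefact needs both ablation and injury, so these groups help identify it, but no control supplies a background to subtract.
2. Image the same myotomes in 3D after treatment but before wounding, a few hours afterwards and daily for about three days. Keep settings constant so that fading is interpretable.
3. Set the repair window from vehicle larvae. In zebrafish it begins at about one to two days, and larger wounds take longer.
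4. Classify every yellow fibre by its history, which is the most important step. Label present before wounding is pre-existing. Label that appears within hours, only at treated wounds, and then fades is probable uptake. Lasting label gained in the repair window is candidate repair.
5. Count only the last class, and report the excluded fibres.
6. Film doubtful cases about every ten minutes. In true fusion, a mononucleate cell merges with a fibre as its label spreads through it.
7. Assess survival separately by counting intact mononucleate precursors against vehicle. Exclude and report fast-moving, debris-laden phagocytes. Compare with an independent reporter, since precursors missed by the transgene survive unlabelled.

Successful ablation should greatly reduce newly labelled fibres in the repair window, even if small wounds appear to heal normally. Describe uptake as probable, and seek another explanation for label that persists or appears in uninjured fibres.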